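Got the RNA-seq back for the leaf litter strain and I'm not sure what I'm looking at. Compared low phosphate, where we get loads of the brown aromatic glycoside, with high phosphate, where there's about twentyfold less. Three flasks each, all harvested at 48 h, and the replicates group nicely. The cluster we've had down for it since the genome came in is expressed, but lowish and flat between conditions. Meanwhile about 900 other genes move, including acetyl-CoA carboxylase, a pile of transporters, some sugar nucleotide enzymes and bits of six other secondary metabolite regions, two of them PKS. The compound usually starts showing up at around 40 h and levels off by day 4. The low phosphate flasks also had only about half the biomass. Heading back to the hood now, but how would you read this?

I'd suspect the compound has been assigned to the wrong cluster. Low, flat expression during production fits poorly with a twentyfold difference, although increased precursor supply could explain it. Many of the 900 changes will simply reflect phosphate starvation and slower growth.

Look at the two responding PKS regions gene by gene, including those that missed significance. An induced type II PKS beside a glycosyltransferase and those sugar nucleotide genes would become my favourite for the whole molecule, even with weaker database matches, since core similarity reflects ancestry more than product. Check contig ends in case the cluster is split.

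Sugar genes don't always mark the producer, so run RT-qPCR on all three ketosynthases at 32, 40, 48 and 72 h to catch any missed pulse, measuring titre per dry weight alongside. Disrupt the best candidate and the original. If only the original proves essential, pursue precursor supply.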